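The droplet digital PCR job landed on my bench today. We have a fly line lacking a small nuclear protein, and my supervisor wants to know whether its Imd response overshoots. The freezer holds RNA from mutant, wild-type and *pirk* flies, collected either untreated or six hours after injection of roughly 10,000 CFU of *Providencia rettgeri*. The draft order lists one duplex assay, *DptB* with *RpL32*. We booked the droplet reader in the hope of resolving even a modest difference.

A transcript can reach the same abundance with or without an Imd inhibitor, and counting molecules more precisely cannot recover a difference that is absent. Diptericins can behave that way at this dose and time. A biological ceiling is the suspected reason, though it is unproven.

I will order *Attacin D* as the main assay, since it depends only on Imd in this infection and can exceed wild-type levels. *DptB* can confirm induction. *Defensin* would be a poor substitute, because its additional Toll input here could mask a protein that represses only Relish-driven transcription. Those dependencies shift with the stimulus, even for *AttD*, so a new challenge would mean testing *Relish* and *spätzle* mutants.

For each sample, I will divide *AttD* copies by *RpL32* copies, correcting for dilution, then divide by the mean infected wild-type ratio. Untreated samples will show basal differences.

Findings differ among labs, so the *pirk* RNA goes first. If *AttD* does not exceed wild type there, I need another transcript or a milder infection before believing a negative.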